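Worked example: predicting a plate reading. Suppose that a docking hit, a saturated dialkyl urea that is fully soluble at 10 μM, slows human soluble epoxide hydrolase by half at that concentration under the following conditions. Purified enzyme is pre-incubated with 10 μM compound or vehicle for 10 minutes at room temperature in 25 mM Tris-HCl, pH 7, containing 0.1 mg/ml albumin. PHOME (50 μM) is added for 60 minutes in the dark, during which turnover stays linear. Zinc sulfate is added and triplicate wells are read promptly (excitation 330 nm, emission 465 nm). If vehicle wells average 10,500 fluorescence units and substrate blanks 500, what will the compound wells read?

I first need the part of the signal that comes from the enzyme, which is 10,500 minus 500, or 10,000 units. Because turnover stays linear, halving the rate halves the product made in 60 minutes.

Could the compound also dim the fluorescent methoxynaphthaldehyde product? A saturated dialkyl urea has no chromophore that absorbs appreciably at 330 or 465 nm, so it won't filter the light. Collisional quenching is negligible too: even at the diffusion limit, 10 μM compound acting on an excited state lasting a few nanoseconds would remove roughly 0.1% of the signal or less.

I also wonder whether albumin binding or competition from PHOME could weaken the inhibition, but the stated halving already applies under these conditions, so no further correction is needed. Zinc sulfate and the prompt read are common to both sets of wells and should preserve their ratio.

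The compound wells should therefore contain 5,000 units of enzymatic signal on top of the unchanged 500-unit blank, and I expect them to read about 5,500 fluorescence units.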